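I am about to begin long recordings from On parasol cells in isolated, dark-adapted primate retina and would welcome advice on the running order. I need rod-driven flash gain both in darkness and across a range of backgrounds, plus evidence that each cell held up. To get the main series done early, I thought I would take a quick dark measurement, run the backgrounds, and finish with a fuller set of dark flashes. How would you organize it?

Move the full dark set to the beginning, ideally in a piece that has never seen a background. You cannot count on recovering that state later. Dark gain reflects a nonlinear suppression that places it slightly below peak gain and varies strongly with prior illumination, even when pigment loss is trivial. Your closing set could overstate the original gain and make a declining cell look sound. The size and duration of this effect are not well measured, so a short wait is no guarantee.

After testing several flash strengths in darkness, switch directly to roughly 0.05 isomerizations per rod per second. This relieves the suppression and makes weak responses linear, giving you a usable benchmark. Come back to it after every test background, presenting identical 10 ms flashes once per second.

For each trial, subtract the preflash baseline and divide by flash strength. Wait for that gain to level off, even if maintained firing is still changing. Keep the stretches whose benchmark gains agree within trial-to-trial uncertainty, and report results relative to both the benchmark and the initial dark measurement, stating its flash strength.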